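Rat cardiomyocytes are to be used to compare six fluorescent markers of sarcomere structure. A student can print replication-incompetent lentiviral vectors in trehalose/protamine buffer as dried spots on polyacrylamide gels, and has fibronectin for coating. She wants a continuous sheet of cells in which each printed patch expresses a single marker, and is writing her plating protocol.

She should seed directly onto the unrinsed print and leave the cells undisturbed while they attach.

Question 1. Why should she omit the customary washes?

Dried vector appears to remain near its printed position and transduce whatever settles on it. Washing before seeding or just after attachment can spread markers between patches, possibly by moving vector or weakly held cells.

Question 2. What steps suit these cells?

Cardiomyocytes barely migrate, so she coats the whole gel with fibronectin and prints only vector. She keeps the dishes on ice and seeds gently that day. She allows an hour at room temperature, where HEK293 cells would get 30 minutes. She then tops up the medium, moves the dishes smoothly to the incubator, and first exchanges medium at 48 hours.

Question 3. How can she tell whether omitting washes was right?

The case against them is a qualitative observation in HEK293 cells, so she should compare rinsed and unrinsed dishes printed together. At vector-free positions, she divides fluorescent cells by all cells. Rinsing earns a place only if it performs better.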